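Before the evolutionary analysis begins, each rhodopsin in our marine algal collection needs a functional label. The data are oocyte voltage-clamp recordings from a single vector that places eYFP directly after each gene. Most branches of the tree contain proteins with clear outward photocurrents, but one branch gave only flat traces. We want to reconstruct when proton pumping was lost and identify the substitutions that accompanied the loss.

1. Code the silent proteins as unknown for now. Fusing eYFP or even a small epitope directly to the C terminus can silence a real pump. Relatives could share that sensitivity, creating a false loss on the tree.
2. Keep the fusions that give clear currents. Many rhodopsins tolerate tags, and these need no rebuilding.
3. Reclone each silent gene with its native C terminus and no tag, to isolate the tag's effect.
4. Also make a delivery construct, since untagged protein may scarcely reach the membrane. Its order is rat gastric H+/K+-ATPase β-subunit residues 1–105, Coccomyxa rhodopsin residues 1–10, the candidate without any predicted N-terminal targeting peptide, the Kir2.1 Golgi trafficking signal, eYFP and the Kir2.1 ER export signal. The trafficking signal belongs between candidate and tag. Whether it acts through spacing, trafficking or both is unresolved, and experience is limited to essentially one protein.
5. Compare all three versions and a proven pump within the same oocyte batches, because expression varies between batches. Use about 30 ng of cRNA, followed by two to three days at 16°C in 1 µM all-trans-retinal. Collect light responses from −120 to +30 mV.
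6. Identify what changed. Current regained by tag removal implicates the tag. A leader that boosts surface fluorescence and current suggests limited delivery.
7. Verify the transported ion before assigning a label. Current should persist with N-methyl-D-glucamine replacing sodium and aspartate replacing chloride. Across roughly pH 5.6–8.8, it should remain outward and shrink with acidity and negative voltage. Reversal suggests a channel, so check the clone, where a single change at the conserved helix III arginine could be responsible.
8. Send candidates that never respond to an independent assay with untagged protein. Treat unresolved cases as missing data in the reconstruction, and search for associated substitutions only if the loss survives these checks.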